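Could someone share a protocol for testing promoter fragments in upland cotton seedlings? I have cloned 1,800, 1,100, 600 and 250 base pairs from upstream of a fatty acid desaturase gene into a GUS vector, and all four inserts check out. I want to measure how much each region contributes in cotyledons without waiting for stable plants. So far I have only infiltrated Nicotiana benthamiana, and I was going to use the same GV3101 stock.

Change the strain first, because that matters most. In cotton cotyledons, LBA4404 should give something like ten times the GUS activity of GV3101 and four times that of EHA105. With your usual stock, a weak but functional fragment could look silent. These ratios rest on limited evidence, so include a strain comparison in your pilot.

1. Put all constructs and a promoterless control into LBA4404. It provokes the strongest wound response of the three, so use EHA105 throughout instead if you are investigating stress regulation. Make sure your GUS contains an intron, which prevents the bacteria from making the enzyme.

2. Suspend the cells to an OD600 of 0.8–1.0 in half-strength MS, pH 5.8, containing 3% sucrose and 165 µM acetosyringone.

3. Degas briefly, add Tween 20 to 0.01%, and inoculate every seedling the same way. Tween helps expression with little added stress. Silwet L-77 at 0.03–0.05% raises both considerably, so use it only if you still lack signal. These additive levels are tuned for EHA105 and need confirming with LBA4404.

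4. Pilot your longest and weakest constructs, harvesting on days three, four and five. Pick the day when the weak one stands clearest above background and the tissue is still healthy.

5. Assay three or more separate seedlings per construct. Pieces of one cotyledon count only as technical replicates. Calculate 4-MU formed per minute per milligram of protein, then subtract the promoterless value.

6. Run qRT-PCR on inoculated and untreated seedlings. Take ΔCt as the Ct of the wound marker GhWRKY40 minus that of GhUBQ7, and ΔΔCt as inoculated ΔCt minus untreated ΔCt. Induction is 2^(−ΔΔCt).

7. If activity falls where a deletion removes W-boxes or similar defense motifs, repeat that comparison in EHA105 with Tween and no Silwet. Otherwise you might be mapping the response to your own inoculation.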